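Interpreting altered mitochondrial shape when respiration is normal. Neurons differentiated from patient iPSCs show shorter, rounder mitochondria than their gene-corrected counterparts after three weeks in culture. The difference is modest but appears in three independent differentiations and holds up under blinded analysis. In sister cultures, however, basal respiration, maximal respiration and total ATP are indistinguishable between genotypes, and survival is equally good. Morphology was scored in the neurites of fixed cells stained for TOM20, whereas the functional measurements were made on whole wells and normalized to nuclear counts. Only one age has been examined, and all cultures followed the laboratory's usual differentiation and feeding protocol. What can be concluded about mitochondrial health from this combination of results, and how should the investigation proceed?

The neurons have a reproducible change in neurite mitochondrial shape, with no detectable energy deficit under these conditions. That establishes neither dysfunction nor full health. Shorter mitochondria can respire normally, whole-well measurements can dilute a neurite defect, and glycolysis can sustain ATP.

I would proceed in this order:

1. Measure function where the shape changes. Image neurites and somata with nonquenching TMRM (10 to 20 nM), adding oligomycin to reveal mitochondria that maintain their potential by consuming ATP, then FCCP to define background.
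2. Test for compensation. Replace glucose with 10 mM galactose for about 48 hours and, separately, withdraw antioxidants, then repeat the functional measurements. Standard media can conceal defects.
3. Examine dynamics. Five-minute movies of sparsely labeled mitochondria show transport, while a photoconvertible marker tests fusion. Live imaging also excludes a fixation artifact.
4. Repeat at six to eight weeks, because shape changes may precede functional decline.

Meanwhile, reanalyze the existing images for mitochondrial number and total length per unit of neurite. More objects with unchanged total length suggest fragmentation, whereas lower total length suggests altered delivery or turnover. Treat each differentiation as the replicate.

A local, stress-induced or progressive deficit would support impaired health. If everything remains normal, report altered morphology with preserved function.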